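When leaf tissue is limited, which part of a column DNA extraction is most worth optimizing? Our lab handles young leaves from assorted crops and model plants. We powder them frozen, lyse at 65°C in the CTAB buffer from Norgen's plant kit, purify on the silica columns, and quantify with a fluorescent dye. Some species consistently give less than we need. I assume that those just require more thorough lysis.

An eluate contains only the DNA that was both released and caught by the column, so a low reading need not mean incomplete lysis. Heating may also extract polysaccharides that spoil binding. That cause remains a hypothesis, but temperature is a good place to start.

For young eudicot crop leaves in your kit, replace the heated incubation with ten minutes at about 25°C, inverting two or three times. Expect around 1.5-fold more DNA from tomato or melons and around threefold from squash, generally with improved A260/A230 and similar integrity. Arabidopsis is unlikely to benefit. Retain 65°C for grasses, which may lose yield without it, and for any SDS-based kit.

Support for this is still limited and does not cover older leaves or other CTAB kits. To verify it, take about ten powders per species and run equal masses at each temperature. Take the natural log of each unheated-to-heated yield ratio, average the logs, and exponentiate. A value above one favors the bench. Keep species separate, or one plant's gain may mask another's loss.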